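An immunologist would naturally assume that spleen cells given no antigen are unstimulated. Yet a commercial serum-free medium can provoke cytokine release from one group of immunized mice, possibly because their cells recognise an ingredient. Running the same cells for a day in protein-free medium tests whether the baseline belongs to the animal.

Plant physiologists place similar trust in the trace of nitrate fed to control legumes. It permits root nodules to form, but can already lower transcripts for their oxygen carrier, leghemoglobin. A larger dose then looks less repressive than it would against nitrate-free plants. Both controls may already have received the stimulus under study, or something that acts like it.

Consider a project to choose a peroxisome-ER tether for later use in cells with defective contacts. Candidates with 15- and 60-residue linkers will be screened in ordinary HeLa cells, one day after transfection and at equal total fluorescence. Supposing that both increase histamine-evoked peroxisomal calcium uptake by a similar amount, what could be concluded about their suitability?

Here too the baseline includes the treatment. The native tether ACBD5 furnishes contacts, as the medium furnishes stimulation and the feed furnishes nitrate. Those contacts probably let a weak candidate pass, so declaring the pair interchangeable could mean choosing one that fails where it is needed. The result would show only that both enhance uptake in normal cells. On the limited evidence available, the long tether can partly restore uptake after ACBD5 loss while the short one does nothing detectable.

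Repeat the screen 72 hours after control or ACBD5 siRNA, including a non-bridging construct and confirming knockdown by immunoblot. Test directly whether depletion changes the difference between candidates. Do not read that difference as spacing merely because expression is equal: the short tether can target poorly, and the long one can gather peroxisomes beside the nucleus. Measure both properties in each cell, and compare rescue where they overlap.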